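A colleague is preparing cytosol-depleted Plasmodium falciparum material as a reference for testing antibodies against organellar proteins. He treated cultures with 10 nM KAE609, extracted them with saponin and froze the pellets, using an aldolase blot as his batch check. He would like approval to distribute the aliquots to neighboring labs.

Remake the batch with 1 µM KAE609 for 2 h, beside vehicle and 100 nM controls. Aldolase-free pellets can still contain cytosolic antigens that would pass as organellar. An enzyme incompletely removed at 100 nM can be gone at 1 µM, with mitochondrial and apicoplast signals still present.

Use synchronized 30–34 h trophozoites, normal-sodium medium and 0.05% saponin verified to release aldolase only after treatment. If aldolase stays, investigate stage and lot before escalating. Only one enzyme underpins this dose, so test additional cytosolic and luminal markers before shipping.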